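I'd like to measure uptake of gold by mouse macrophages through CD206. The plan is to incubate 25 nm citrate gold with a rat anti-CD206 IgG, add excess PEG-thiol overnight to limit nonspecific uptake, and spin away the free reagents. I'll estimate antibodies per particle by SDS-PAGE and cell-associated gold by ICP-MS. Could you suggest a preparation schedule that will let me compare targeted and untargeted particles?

Plan on coupling the IgG through a linker unless your adsorbed version still binds CD206 after its last wash. With cetuximab and a single-domain antibody on this size of gold, a PEG-thiol backfill and wash can leave no detectable protein, while a sulfur-terminated PEG linker keeps about half the input. If your IgG behaves similarly, your two groups would receive nearly the same material. Labs get differing results, so build a binding test into the week.

On Monday, react the IgG with 2.5 molar equivalents of the linker, 5 kDa OPSS-PEG-SVA, in HEPES-buffered saline at pH 8.6, overnight at 4 °C.

On Tuesday, mix it with bare gold for two hours at 4 °C. Stay at 10 IgGs per particle, since higher inputs may cause clumping. Add a large excess of 5 kDa methoxy-PEG-thiol for another night at 4 °C. Alongside, adsorb unmodified IgG to a second batch and divide it between your backfill and Tween-20.

On Wednesday, wash everything by centrifugation and save the supernatants. Apply each preparation, plus antibody-free gold, to dots of CD206. If the backfilled adsorption sample binds poorly, extra IgG in its supernatant suggests loss rather than masking by PEG.

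On Thursday, measure loading. Divide the 450 nm absorbance in a 1 cm cell by 1.1 × 10⁹ to get particle molarity. Release the protein with DTT, heat in SDS for 15 minutes at 95 °C, and spin out the gold. Run the liquid beside unmodified and PEGylated IgG standards, then calculate moles of IgG per mole of particles. Record a missing band as below your lowest visible standard.

On Friday, dose the macrophages. Use the adsorbed, backfilled particles if both adsorption samples bound well. Otherwise, use the linked particles once their blot shows binding.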